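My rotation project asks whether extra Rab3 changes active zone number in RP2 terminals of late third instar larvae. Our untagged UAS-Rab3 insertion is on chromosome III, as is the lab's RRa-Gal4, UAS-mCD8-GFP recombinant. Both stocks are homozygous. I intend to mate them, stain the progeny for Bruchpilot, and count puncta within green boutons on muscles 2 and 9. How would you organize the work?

Start by making a recombinant, because the direct cross will probably leave you no green boutons on those muscles. Late larvae with one driver-GFP chromosome show essentially just aCC on muscle 1. Seeing RP2 on muscles 2, 9 and 10 takes two.

Collect daughters from your proposed cross and mate them to balancer males. Establish candidate lines and confirm that Gal4, GFP and UAS-Rab3 share one chromosome. Keep it over TM6B marked with Tubby, cross to the homozygous driver stock, and dissect non-Tubby larvae. They carry two drivers, two reporters and one Rab3 transgene, so the original driver homozygotes are dosage-matched controls.

Not every lab sees the same dependence on dosage. Test it now by staining spare larvae from the first cross beside driver homozygotes for GFP and HRP. Later, score labeling on each muscle in the final genotype and confirm excess Rab3 in RP2 itself before counting puncta. Don't substitute a warmer incubator or stronger antibody staining for the second copy without testing that it works.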